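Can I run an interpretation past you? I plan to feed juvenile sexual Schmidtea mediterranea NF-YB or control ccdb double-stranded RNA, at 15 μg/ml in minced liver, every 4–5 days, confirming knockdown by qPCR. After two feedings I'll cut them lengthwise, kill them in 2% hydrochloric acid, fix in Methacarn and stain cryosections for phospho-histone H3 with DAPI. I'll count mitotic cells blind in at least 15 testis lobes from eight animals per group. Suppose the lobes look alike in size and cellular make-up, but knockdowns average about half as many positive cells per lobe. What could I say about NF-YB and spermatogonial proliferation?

My first question is whether half as many mitoses could simply mean fewer cells available to divide. Two feedings imply roughly five to ten days of knockdown, enough to affect cycles lasting perhaps a day or so, and possibly to start depleting stem cells. But explaining the result by numbers alone requires losing about half the dividing population. Stem cells are a minority beside their amplifying spermatogonial descendants, and losing that many spermatogonia should visibly change juvenile lobes. Similar size and composition argue against it, although a small stem cell loss could go unseen.

I also consider that phospho-histone H3 marks meiotic divisions. Juvenile lobes should be dominated by spermatogonia, and the groups have matching composition, so a meiotic difference is unlikely to account for a halving.

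With knockdown confirmed and the difference holding across animals, I would say that NF-YB is needed for normal spermatogonial proliferation, with mitotic activity falling by about half before overt germ cell loss. The counts would not identify the affected cell cycle step, distinguish stem cells from their descendants, or show that NF-YB acts within the germ cells themselves.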